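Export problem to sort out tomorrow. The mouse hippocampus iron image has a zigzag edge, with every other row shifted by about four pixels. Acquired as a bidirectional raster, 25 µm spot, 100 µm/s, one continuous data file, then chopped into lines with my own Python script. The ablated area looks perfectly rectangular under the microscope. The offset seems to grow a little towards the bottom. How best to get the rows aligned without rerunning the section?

This is almost certainly a timing error in the line splitting, which you can fix from the existing file. A delay between ablation and detection shifts forward and reverse rows in opposite directions, so the zigzag is twice the actual error. If your pixels are 25 µm, each lasts 0.25 s, and four pixels means about 0.5 s. The growth down the image suggests that your line period is also slightly wrong, perhaps from rounding samples per line or misjudging the turnaround.

If you have the laser log, cut at its line start times plus one adjustable delay. Otherwise, start row n at t0 + n × T, where T includes the turnaround and remains a float. Use the recorded timestamps, interpolate each row onto a common grid, and only then flip alternate rows.

Adjust t0 until the top rows align, then T until the bottom does. To automate this, maximise the correlation between neighbouring rows, using phosphorus or carbon if recorded, and apply the same timing to iron.

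If the drift is irregular, cross-correlate each row with the average of its two neighbours, smooth the estimated timing errors and correct by those. Any faint feathering left at sharp edges is probably washout tailing, which shifting won't remove. Check the final image against the micrograph before exporting.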